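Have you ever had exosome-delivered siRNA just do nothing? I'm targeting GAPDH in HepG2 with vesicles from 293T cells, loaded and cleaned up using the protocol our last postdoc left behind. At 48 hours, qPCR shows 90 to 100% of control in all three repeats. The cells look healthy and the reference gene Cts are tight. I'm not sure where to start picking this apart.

My first suspect is that very little siRNA is getting into the vesicles. Electroporation can precipitate siRNA into aggregates that look like loading, and simple incubation loads unmodified siRNA poorly. I'd check in this order:

1. Confirm the siRNA and assay. Transfect the same stock at 10 nM with RNAiMAX alongside a non-targeting control. Expect at least 70% knockdown at 48 hours. If that fails, replace the siRNA and check the primers before touching the vesicles.

2. Check what survives cleanup, since one ultracentrifugation can lose most of a prep of tens of micrograms. Compare equal fractions before and after by particle count or CD81 blot. If recovery is poor, skip cleanup and compare the whole mixture with the same total siRNA processed without vesicles, as unmodified siRNA barely enters cells alone. To quantify the loaded dose, scale up and try size exclusion or 100 kDa ultrafiltration, rechecking recovery.

3. Measure loading. Quantify siRNA by stem-loop qPCR after RNase treatment, with and without Triton, including siRNA processed without vesicles. If little is protected, or the vesicle-free sample looks similar, try cholesterol-conjugated, stabilised siRNA, incubated with vesicles for an hour at 37 °C.

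4. Test delivery. Titrate to roughly 10 to 100 nM recovered siRNA and read at 48 and 72 hours. Include conjugate alone, since it can enter cells unaided.

Run the transfection first, and save the cleanup fractions from your next prep. If well-loaded vesicles enter cells but still don't silence, endosomal escape is the likely limit. Making them with VSV-G can help, or use RNAiMAX if you only need the knockdown.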